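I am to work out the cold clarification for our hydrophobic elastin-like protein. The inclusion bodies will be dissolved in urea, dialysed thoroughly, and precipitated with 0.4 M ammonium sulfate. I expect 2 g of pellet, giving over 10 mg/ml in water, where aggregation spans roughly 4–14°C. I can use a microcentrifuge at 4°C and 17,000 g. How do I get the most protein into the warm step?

Carryover of denaturant is the obvious fear, but the dialysis deals with that.

What bothers me is that I must discard a pellet formed just as my product starts to aggregate. The start of a broad transition affects only part of a sample, and how much of that part gets removed can depend on how long I pull on it. Probably the smaller aggregates simply take longer to arrive.

So I needn't write off the batch, but I can't trust a clear-looking tube either. Every unnecessary minute could put more of my protein in the waste.

Most should stay in the supernatant if I am quick. My working estimates, borrowed from one construct, are 80% kept after a brief spin and 65% after half an hour. I'll resuspend in 15 ml of cold water, try aliquots at 2, 5, 10 and 30 minutes, and run both fractions on a gel. If 2 minutes clears the contaminants, the whole batch gets 2 minutes. I'll settle that before putting any urea back, because at 4 M I could warm to 50°C and still get no precipitate.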